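A platelet on coated glass can lose half its pulling force and still cover the same area, with its internal fibres neatly aligned. Probably only a little of its myosin motor activity is needed to look normal. In general, an appearance that is cheap to maintain says little about how much function remains.

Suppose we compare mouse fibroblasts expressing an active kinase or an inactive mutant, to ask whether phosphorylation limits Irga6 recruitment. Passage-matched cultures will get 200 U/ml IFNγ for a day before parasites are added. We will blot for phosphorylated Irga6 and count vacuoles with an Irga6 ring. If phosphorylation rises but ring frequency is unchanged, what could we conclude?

Function is being judged by an undemanding criterion under lavish conditions. Such a criterion goes on being met until very little activity is left.

- Myosin inhibition corresponds to phosphorylation by the kinase.
- Pulling force corresponds to the amount of Irga6 loaded.
- Normal shape corresponds to a visible ring.

We might therefore wrongly call the phosphorylation irrelevant. The match is incomplete, however. Finer imaging reveals the platelet defect, whereas here strong induction can mask the effect on loading too, probably by providing spare Irga6.

We could conclude only that ring frequency is unchanged at 200 U/ml. To settle the question, lower the induction and measure amounts. Titrate IFNγ down to the weakest reliable loading, trying 0.1, 0.3, 1 and 3 U/ml; limited evidence favours about 0.3. Compare both lines and empty vector along that slope and at 200, confirming similar Irga6 expression. Choose vacuoles independently of their rings, and report background-subtracted intensity per vacuole beside the counts.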